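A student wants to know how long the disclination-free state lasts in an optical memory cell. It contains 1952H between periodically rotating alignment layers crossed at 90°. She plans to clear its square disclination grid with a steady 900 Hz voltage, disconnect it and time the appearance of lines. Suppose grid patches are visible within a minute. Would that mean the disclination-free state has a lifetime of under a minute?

A grid can partly return after direct low-frequency drive, so lines seen afterwards may reflect incomplete erasure.

Question 1. Would she have measured a lifetime?

No, she would not have established a disclination-free starting state.

Question 2. How should she prepare it?

She should sweep through the crossover, from 5 kHz to 1 kHz at 8 Vrms, hold, then switch off. This leaves fewer defects.

Question 3. When should timing count?

It counts once she has verified erasure in the relaxed, unpowered cell, including without polarizers. She should map any leftover defects and follow the clear regions.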